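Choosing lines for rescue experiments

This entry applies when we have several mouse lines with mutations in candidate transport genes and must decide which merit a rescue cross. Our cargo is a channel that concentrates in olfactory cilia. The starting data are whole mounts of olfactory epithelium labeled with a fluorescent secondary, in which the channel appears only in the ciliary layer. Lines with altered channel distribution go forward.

1. Reject no line yet. Faulty transport can still supply cilia, and blank wild-type cell bodies leave depletion untested.
2. Restain with biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide, in that order, because enzymatic deposition can expose sparse protein.
3. Set development on wild type so cell bodies exceed background before the reaction plateaus. Hold it constant, since timing affects brightness.
4. Include channel-deficient and no-primary tissue, because background is amplified too.
5. Advance lines that differ in either amplified cell bodies or conventionally stained cilia, since either can indicate a defect.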